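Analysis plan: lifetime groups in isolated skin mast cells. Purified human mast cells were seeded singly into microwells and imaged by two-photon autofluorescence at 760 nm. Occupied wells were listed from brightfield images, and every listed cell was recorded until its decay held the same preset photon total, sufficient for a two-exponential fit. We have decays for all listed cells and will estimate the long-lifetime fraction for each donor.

We will fit each decay and divide the number of long-lifetime cells by the total for that donor, giving a binomial confidence interval.

Undercounting becomes a concern when cells are found by their own fluorescence in living dermis, where the long-lifetime group is nearly three times dimmer and can fall below the detection threshold. Here, brightfield images determined inclusion, and every cell supplied the same number of photons. Brightness therefore affected neither discovery nor eligibility for fitting. The ordinary proportion is appropriate, and no additional exposure or correction is planned.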